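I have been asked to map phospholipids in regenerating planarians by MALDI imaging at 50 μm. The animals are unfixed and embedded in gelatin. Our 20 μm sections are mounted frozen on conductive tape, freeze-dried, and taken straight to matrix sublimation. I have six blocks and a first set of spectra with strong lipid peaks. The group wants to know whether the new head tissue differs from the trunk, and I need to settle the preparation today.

My first concern with tissue this delicate is whether it will stay in one piece. Unfixed planarian sections can crack when they are rinsed and then dried under nitrogen or in a desiccator. The likely cause is capillary stress as liquid retreats through fine pores. If I were rinsing these for peptide imaging, I would take them from isopropanol into supercritical CO₂ drying.

But these sections are never rinsed. They go from frozen to dry by sublimation, and the matrix arrives as a vapor. There is no evaporating liquid to pull on the tissue. A critical point dryer would have no rinse to remove, and its isopropanol and CO₂ could extract the lipids I want.

I will keep the existing preparation. The sections must stay frozen until dry, then reach room temperature under vacuum so that moisture does not condense on them. I will photograph them, sublime the matrix and acquire at 50 μm. Then I will outline head and trunk using adjacent stained sections and compare the two regions within each animal.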